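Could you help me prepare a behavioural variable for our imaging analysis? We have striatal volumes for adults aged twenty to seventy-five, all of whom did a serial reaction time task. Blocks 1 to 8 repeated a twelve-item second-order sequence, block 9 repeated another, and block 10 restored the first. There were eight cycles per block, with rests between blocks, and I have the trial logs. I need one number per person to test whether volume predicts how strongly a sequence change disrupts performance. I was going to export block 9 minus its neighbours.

Use the slowing at the start of block 9 as your variable, and keep adaptation and recovery in separate columns. People begin revising their predictions within two or three cycles, so someone who is badly disrupted but adjusts quickly can get a small whole-block score. Readjustment in block 10 shrinks it further. A correlation with volume could then reflect any of these processes.

1. Before opening the imaging data, define the early window as trials 3 to 26 and the late window as the last 24 trials. The first two targets cannot be predicted.
2. Find each person's median correct reaction time per cycle, and plot the group curve through blocks 8 to 10.
3. Using window medians, compute initial cost = early block 9 − late block 8. If your rests produce fast or slow starts during training, subtract early block 8 instead.
4. Compute adaptation = (early − late in block 9) − (early − late in block 8). The second term allows for ordinary drift.
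5. Describe recovery separately, for example with the same calculation for block 10. If you need that block to correct baseline drift, discard its first three cycles.
6. Export the whole-block cost too. Against the same baseline, its shortfall from the initial cost estimates the dilution. If the transfer curve is flat, use this more precise score.
7. Calculate the initial cost from two balanced halves of the trials and correlate them across people. With poor reliability, a missing association with volume would tell you little.
8. If reliability is adequate, regress initial cost on volume, adjusting for age and head size.

These windows come from limited gaze evidence in young adults, so inspect your older participants' curves separately. Interpret any association as concerning disruption, because even the initial cost is not pure sequence knowledge.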